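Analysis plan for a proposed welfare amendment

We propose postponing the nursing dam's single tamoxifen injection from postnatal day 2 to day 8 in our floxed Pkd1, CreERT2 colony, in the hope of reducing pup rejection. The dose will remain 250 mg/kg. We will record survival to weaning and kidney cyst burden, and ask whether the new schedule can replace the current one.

Kidney Pkd1 deletion will be a co-primary outcome, since this postponement lowers measured deletion from roughly 20–30% to about 1%. Whether older pups recombine less readily or ingest less drug, better survival could come with an unusable model. We will quantify deletion under both schedules at one harvest age, designing for 1% or less at day 8. Calibrated recombined-junction assays will confirm both, as inside/outside ratios include retained excision circles among undeleted copies. Unless day 8 gives adequate, comparable deletion, we will retain day 2 and refine the dose there.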